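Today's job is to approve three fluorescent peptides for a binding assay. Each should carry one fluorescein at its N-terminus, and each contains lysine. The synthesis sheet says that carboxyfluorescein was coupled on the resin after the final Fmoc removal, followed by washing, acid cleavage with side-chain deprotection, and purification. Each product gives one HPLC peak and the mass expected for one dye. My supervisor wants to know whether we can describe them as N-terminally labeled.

A single added mass would leave me unsure of the site if a reagent had met an unprotected protein, where even terminus-selective chemistry can leave persistent adducts elsewhere. That would call for comparing reagents on each protein. Here, however, the side chains were still protected when the dye went on, leaving the terminal amine as the available partner. Excess dye was washed away before deprotection, and the linkage is a stable amide. The usual purity and mass checks are enough, so I will approve all three as N-terminally labeled.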